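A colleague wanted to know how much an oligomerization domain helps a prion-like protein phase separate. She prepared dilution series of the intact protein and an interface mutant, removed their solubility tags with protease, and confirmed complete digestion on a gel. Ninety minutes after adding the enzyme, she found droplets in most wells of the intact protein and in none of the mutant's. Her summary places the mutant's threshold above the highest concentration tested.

Weakly interacting prion-like proteins can remain clear for 10 to 12 hours after losing their tags, even at concentrations that eventually yield droplets. Her images therefore put no bound on the mutant's threshold, which remains undetermined. She should repeat both series, seal them as soon as protease is added, hold the temperature constant, and score them together after at least 12 hours. Because that timing comes from one protein family, she should look again at 24 hours and keep waiting if droplets are still appearing at lower concentrations.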